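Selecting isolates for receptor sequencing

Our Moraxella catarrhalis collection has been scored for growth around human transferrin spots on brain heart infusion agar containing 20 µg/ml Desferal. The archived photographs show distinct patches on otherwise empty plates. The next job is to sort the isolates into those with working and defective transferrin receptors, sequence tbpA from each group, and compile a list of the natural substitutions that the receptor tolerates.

1. Treat the archived positives as provisional. At 20 µg/ml, cells without TbpA can form a full patch on an empty background, probably using iron released from transferrin. Inactivating substitutions could therefore enter your list as tolerated.
2. Find conditions that separate the groups. Run wild type and a tbpA deletion at 10, 20, 30, 40 and 50 µg/ml, and accept only levels giving strong wild-type growth and no mutant growth. Expect roughly 30–50 µg/ml, although that guide rests on one strain background and medium.
3. Rescore the collection well above the lower boundary. Spread 100 µl of log-phase cells at OD600 0.05 and add 5 µl of 50 mg/ml iron-loaded transferrin. Include the deletion every time, because its failure is what makes a positive meaningful.
4. Retest negatives at the low end of the accepted range. A defect in the transporter CopB can abolish growth at higher levels despite an intact receptor.
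5. Assign sequencing groups from the new scores. Complement negatives before blaming a substitution, since other genes also affect growth.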